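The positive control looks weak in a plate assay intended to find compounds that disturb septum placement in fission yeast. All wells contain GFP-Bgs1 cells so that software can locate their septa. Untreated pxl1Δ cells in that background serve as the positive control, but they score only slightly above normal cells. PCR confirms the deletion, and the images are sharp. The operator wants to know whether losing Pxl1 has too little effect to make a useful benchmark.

Run pxl1Δ with untagged Bgs1 before abandoning the control or loosening the threshold. GFP-Bgs1 partly relieves the mutant's ring sliding and septation defects. Normal cells already divide centrally, so putting the reporter in every well narrows the assay window.

Plate replicate cultures of wild type and pxl1Δ, both with and without the reporter, and detect septa with Calcofluor White. Flag those more than 10% of cell length from the midpoint. Without the tag, expect roughly a third of mutant septa to be flagged and almost no wild-type ones. If that pair also separates poorly, check the software against manual measurements.

Next, calculate the mutant's excess over wild type in each background. Subtract the untagged excess from the tagged excess and attach a confidence interval. A clearly negative result indicates suppression, in which case use stained, untagged cells for the assay.

Rescue is known from a single construct, so its size needs measuring with yours. Whether it also masks compound effects is unknown. Record the original control score as a probable underestimate of what Pxl1 contributes.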